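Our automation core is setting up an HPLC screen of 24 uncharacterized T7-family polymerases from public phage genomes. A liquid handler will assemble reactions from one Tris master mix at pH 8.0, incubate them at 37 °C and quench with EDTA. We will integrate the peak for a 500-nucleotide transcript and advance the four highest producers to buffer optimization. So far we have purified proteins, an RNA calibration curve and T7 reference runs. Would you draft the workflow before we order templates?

Put a pH 6.5 master mix into the first round. If buffer optimization comes after selection, the enzymes that need it most will already be gone. A mined polymerase can have a narrow maximum around 6.5 and appear some two- to sixfold weaker under T7 conditions. A pH 7.0 mix may reveal little of this, and HPLC can only measure the RNA that the reaction made.

1. Design each template by aligning motifs ahead of several genes from that phage and taking their consensus. Copying a set window before the capsid gene risks clipping the promoter.

2. Program reactions at pH 6.5 and 7.5 for every protein and T7, at 37 °C. Give spare injections to 6.0 and 8.0, reserving cooler incubations for phages whose origins suggest them.

3. Prepare the acidic mixes with 40 mM MES and the 7.0–8.0 mixes with HEPES, as Tris holds pH badly below 7. Check pH at 37 °C after adding magnesium and NTPs. Include a pair of different buffers at equal pH.

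4. Dilute quenched samples into a common neutral injection buffer. Subtract blanks, convert areas to mass, and express each candidate's highest yield relative to T7's highest.

5. Send low but detectable producers through pH 6 to 9 at 0.5-unit intervals, widening the series if a boundary value is best. Whole units can skip the peak. Then tune promoter, temperature and magnesium.

6. Confirm your four finalists at the product length you ultimately need. Purified mass times the intact fraction from denaturing electrophoresis gives usable yield. If double-stranded RNA is a concern, measure it alongside, with a T7 control at the same pH.

This advice rests on fluorescence curves for very few enzymes, so your chromatograms will be the check on whether your panel behaves similarly. Should your downstream process dictate one pH, select at that pH.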